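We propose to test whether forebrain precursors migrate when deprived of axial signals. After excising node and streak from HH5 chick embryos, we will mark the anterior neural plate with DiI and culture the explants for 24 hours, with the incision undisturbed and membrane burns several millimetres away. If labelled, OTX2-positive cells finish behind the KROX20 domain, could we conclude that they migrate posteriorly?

You would be inferring cell behaviour from an endpoint in tissue whose parts are loose. When a whole flap folds over, its cells travel as passengers, and a label cannot tell you from its destination how it arrived.

Here the halves of the neural plate can collide and protrude backwards into the incision, taking both dye and OTX2 past KROX20. Your predicted result often arises this way, so it would not establish migration.

Excise the emerging head process too, since it supplies axial signals, then prevent the bulk movement by clearing yolk and saline and pushing the cut edges together until they touch. Burn a close barrier around the entire explant at about 250°C, sparing the tissue, and recheck contact. The midline can then heal with its orientation preserved. Film the label, and claim migration only if marked cells move relative to their neighbours.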